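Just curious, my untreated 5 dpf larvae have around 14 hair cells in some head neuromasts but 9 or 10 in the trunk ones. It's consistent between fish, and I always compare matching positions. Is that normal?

Yes, that's normal, and both counts are reasonable for 5 dpf. Neuromasts form at different times and grow to different sizes, so hair cell number depends on position, and some head neuromasts are larger than those on the trunk. Seeing the same pattern from fish to fish is what you'd expect from healthy larvae and consistent counting.

Comparing matching positions already takes care of the difference, so carry on as you are.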